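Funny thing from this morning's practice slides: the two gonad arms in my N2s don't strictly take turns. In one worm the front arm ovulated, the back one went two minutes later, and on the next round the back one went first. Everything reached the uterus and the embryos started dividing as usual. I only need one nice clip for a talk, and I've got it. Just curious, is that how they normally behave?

Yes, that's normal. The two arms run essentially independently, with nothing making them take turns. In each one, the oocyte nearest the spermatheca matures in response to major sperm protein released by the sperm on that side, then signals the surrounding sheath to contract harder and the spermatheca to open.

In a well-fed young adult, each arm ovulates roughly every 20 minutes, but the interval varies from round to round. When the arms happen to be about half a cycle apart, they look as though they're alternating neatly. Yours were only two minutes apart, so it took just a slightly slow cycle in front, or a slightly quick one behind, to swap the order. With everything reaching the uterus and the embryos dividing, there's nothing to follow up, and your clip is fine to use.

For the talk, mark the oocyte and spermatheca on the opening frame and give the playback speed, since entry is easy to miss if people don't know where to look.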